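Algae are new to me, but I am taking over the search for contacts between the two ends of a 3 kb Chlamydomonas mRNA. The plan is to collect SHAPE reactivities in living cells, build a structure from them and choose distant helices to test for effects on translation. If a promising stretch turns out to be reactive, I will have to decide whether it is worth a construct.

Reactivity alone won't disqualify it. In refolded, protein-free plant viral RNA, SHAPE-directed folds and their suboptimals miss some functional distant pairings, partly because those are largely unformed in the sample. Algal cells are untested territory, so I'll regard omissions as possible. A second fold is cheap, though it gives only partial recovery even in the viral case. I'll fold with and without the data, with other settings equal and distance unlimited, then pool both optimal structures' long-range helices. Those candidates, reactive ones included, will get disruptive and compensatory constructs.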